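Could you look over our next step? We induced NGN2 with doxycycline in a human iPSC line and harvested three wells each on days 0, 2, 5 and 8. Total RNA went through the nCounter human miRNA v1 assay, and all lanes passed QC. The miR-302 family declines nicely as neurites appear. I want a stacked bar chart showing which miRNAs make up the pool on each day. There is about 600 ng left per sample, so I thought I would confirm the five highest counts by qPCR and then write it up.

Put miR-124 on that qPCR plate, whatever its count. The v1 assay can fail to detect it even when qPCR indicates that it is the dominant miRNA in induced neurons. Your top five could all validate while the largest segment of the chart is missing.

1. Write down the miRNAs you expect in iPSCs and in neurons. Look each up in the probe list and the unfiltered counts, and give priority to any that are absent or near background.

2. Choose at least two anchors, meaning miRNAs that both platforms measure well. Try miR-302a and miR-96. They may change during induction, but must be well above background wherever you use them, so watch miR-302a on day 8. Add miR-9 and miR-103 to check agreement.

3. Normalize the counts to the positive controls and run qRT-PCR on your leftover RNA. Confirm that detected miRNAs show similar fold changes on both platforms, using ΔΔCq against 5S rRNA.

4. If miR-124 is abundant by qPCR but missed by the panel, calculate for every well, day and anchor: estimated miR-124 counts = anchor counts × 2^(anchor Cq − miR-124 Cq). Average across anchors. If it is scarce or properly tracked, keep the original count.

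5. Replace the failed reading with that average and recompute all totals, shares and ranks. Mark the value as qPCR-derived in every figure.

6. Report the spread between anchors and see whether the ranking holds with each alone.

Treat the percentages as approximate. The conversion assumes similar reverse-transcription efficiencies, near-doubling per cycle and representative anchor probes, which matching fold changes cannot fully establish. For exact percentages, calibrate target and anchors with synthetic RNA standards. Evidence for this detection gap is limited and its cause is unknown, but you can test your kit directly by running synthetic miR-124 on it.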